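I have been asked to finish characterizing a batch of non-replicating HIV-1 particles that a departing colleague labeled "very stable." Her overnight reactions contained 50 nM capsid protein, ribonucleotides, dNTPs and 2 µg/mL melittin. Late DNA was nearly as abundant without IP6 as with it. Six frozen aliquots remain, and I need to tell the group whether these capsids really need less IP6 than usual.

The natural first move is to repeat her conditions with more replicates, but that could simply reproduce an artifact. Getting nucleotides inside can take less melittin than making cores depend on IP6, and she was under the approximate 2.5 µg/mL boundary for this input. Residual membrane might be holding the cores together. Calculating how far packaged IP6 gets diluted would miss that.

I will first omit dNTPs to exclude carried-over plasmid. Next, keeping her input and buffer, I will run 0, 1, 2.5, 5, 10 and 20 µg/mL melittin with and without 40 µM IP6, measuring early and late products after 16 hours at 37°C.

If raising melittin selectively lowers unsupplemented late DNA, insufficient disruption is the likely explanation. I will work where the supplemented-to-unsupplemented ratio reaches a high plateau with good supplemented yield, perhaps around 10 µg/mL. Background-level denominators will give only lower bounds.

The boundary comes from a single laboratory, so I need my own curve. I will entertain unusual stability only if IP6 independence survives the higher doses.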